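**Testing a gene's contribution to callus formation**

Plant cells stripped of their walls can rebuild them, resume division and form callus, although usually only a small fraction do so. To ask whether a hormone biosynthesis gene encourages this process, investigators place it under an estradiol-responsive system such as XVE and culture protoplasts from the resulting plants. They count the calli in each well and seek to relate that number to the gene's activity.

The customary test compares induced cells with the same line given vehicle. Its flaw is the assumption that the vehicle culture lacks transgene activity. For a dose-sensitive gene, background expression may be enough to produce the phenotype. If that background doubled callus formation and induction added nothing further, the ratio would be one, despite a twofold benefit. Were induction to overshoot the optimum, the gene would appear inhibitory.

A sound design makes wild type the reference at every dose.

1. Determine the onset of division. Induce one set of cultures at plating and another shortly before onset, typically days 0 and 4. The same dose can be more effective at the later time.
2. Isolate both genotypes together and plate equal densities in the customary hormone-containing medium.
3. Assign nine wells to each genotype. One is untreated, and the others receive vehicle, 0.1, 1 or 5 µM estradiol at one of the two times. All treated wells contain 0.1% DMSO. The highest dose is the most dispensable.
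4. After 14 days of culture, express calli as a fraction of protoplasts plated, averaging subsamples within a well.
5. Perform three independent isolations and include isolation as a blocking factor.
6. Compare transgenic with wild type under each of the nine treatments, adjusting for multiple tests. The untreated and vehicle comparisons are essential, because they reveal what the construct does unaided. Reserve within-line comparisons for optimizing dose and timing.

To interpret the outcome, quantify the transcript by RT-qPCR and graph efficiency against expression for wild-type, uninduced and induced cells. An independent line helps exclude insertion effects and differences in protoplast quality. For a YUC gene, also test whether a little IAA reproduces the gain and whether the inhibitor yucasin lowers callus formation.

These settings derive from limited evidence and need checking in each line. Where uninduced cells prove equivalent to wild type in expression and phenotype, the customary test remains valid.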